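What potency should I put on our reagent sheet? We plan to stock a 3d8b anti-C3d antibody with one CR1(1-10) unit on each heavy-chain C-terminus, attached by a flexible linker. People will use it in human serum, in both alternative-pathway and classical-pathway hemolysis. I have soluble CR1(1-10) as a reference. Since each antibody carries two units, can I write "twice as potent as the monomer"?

That would undersell it in one assay. In human serum, these fusions are roughly 6 to 12 times as potent per mole as the monomer in alternative-pathway assays. They inhibit the classical pathway potently too, but without that large gain.

Titrate both proteins side by side in each pathway, using moles of intact protein and matched serum conditions. Divide the monomer's IC50 by the fusion's, and compare the two ratios. The first thing to try is a separate expectation for each pathway from its own ratio, so give your sheet two entries.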